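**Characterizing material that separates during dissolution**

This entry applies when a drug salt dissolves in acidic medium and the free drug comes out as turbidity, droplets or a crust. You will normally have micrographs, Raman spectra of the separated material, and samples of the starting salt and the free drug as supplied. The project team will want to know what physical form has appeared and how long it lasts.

Never record "amorphous" without an independent test for order. A melt-like band only weighs against crystals in your reference set. An unknown polymorph can have that same band and retain the contours of its parent droplet.

1. **Sample by position and time.** Measure the tablet surface, turbid medium and any halo or crust individually, promptly and wet. Crystallization can begin within minutes, and the medium affects whether it starts inside droplets.

2. **Record pH alongside each sample.** Dissolving salt may neutralize enough acid to take the product back into solution.

3. **Prepare salt, crystal and melt spectra.** Average around five crystals lying in different directions, because relative intensities depend on orientation although positions do not.

4. **Inspect the entire spectral range.** Include 2850–3100 cm⁻¹. Forms that coincide at one band may reveal themselves through shoulders or shifts elsewhere.

5. **Run second harmonic generation (SHG) imaging, even on melt-like samples.** This is the essential step, since noncentrosymmetric crystals, enantiopure ones among them, generate a bulk signal that disordered material cannot.

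6. **Verify the source of any signal.** Require a narrow peak at half the excitation wavelength, because fluorescence also looks bright. Superimpose a Raman image, because the salt may be SHG active. Stimulated Raman is best for keeping pace with changes.

7. **Challenge dark images.** Rotate the polarization to expose unfavorably aligned crystals. Use polarized microscopy or diffraction when SHG is unavailable or crystals could be centrosymmetric, as many racemates are.

8. **Confirm new forms by powder X-ray diffraction, and replicate.** Note any drying, which can change the form. Separate runs may produce different solids or mixtures.

9. **Report only what was shown.** An amorphous assignment needs broad, melt-matching bands throughout and a suitable negative order test. With a single band, state that its position differs from the reference crystal but cannot distinguish amorphous drug from another crystalline form.

These precautions rest on limited evidence, so let your own replicates show whether your compound behaves this way.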